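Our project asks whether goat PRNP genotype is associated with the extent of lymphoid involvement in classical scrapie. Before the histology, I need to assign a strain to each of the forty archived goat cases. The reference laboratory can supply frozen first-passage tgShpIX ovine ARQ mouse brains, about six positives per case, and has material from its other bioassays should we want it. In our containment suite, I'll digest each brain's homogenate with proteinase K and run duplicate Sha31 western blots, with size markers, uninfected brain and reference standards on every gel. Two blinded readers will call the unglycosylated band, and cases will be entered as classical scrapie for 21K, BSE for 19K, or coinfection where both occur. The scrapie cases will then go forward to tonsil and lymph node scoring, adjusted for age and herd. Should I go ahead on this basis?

The blots themselves should be reliable. A 2 kDa difference is resolvable with standards on every gel, Sha31 detects both forms, and uninfected brain and duplicate blinded readings cover incomplete digestion and miscalls. My doubt is whether a 19K band in these mice means BSE.

CH1641-like scrapie also gives a roughly 19K band, and ovine ARQ mice can amplify a minor 19K component from an isolate that looked like ordinary scrapie in the goat. Both bands could therefore appear among mice inoculated from one natural scrapie case. BSE in goats is exceedingly rare, so among forty cases I would expect essentially none, unless the archive was selected for it. Meanwhile, I am reading about 240 brains. If just one mouse in ten independently showed 19K, nearly half my cases would have at least one such mouse. That rate is a guess, and the bands will cluster by isolate, but even a much lower rate would make false BSE or coinfection calls outnumber true ones.

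Those calls would damage the main study. I could lose a large share of an already small sample, and if the 19K component varies with goat genotype or lymphoid spread, I would be excluding cases on the very things I want to compare. Adjusting for age and herd would not repair that. An antibody such as P4 would not settle it either, since BSE and CH1641-like scrapie both largely lose that epitope. A different host is more informative, because BSE transmits efficiently to bovine PrP mice and keeps its characteristic, heavily diglycosylated profile.

I'll run the blots, but record the results only as 21K, 19K or mixed. For any case showing 19K, I'll request the reference laboratory's bovine PrP mouse material and transmission records, assuming its other bioassays include them, and compare these with its BSE standard. Cases will stay in the lymphoid analysis unless that comparison supports BSE.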